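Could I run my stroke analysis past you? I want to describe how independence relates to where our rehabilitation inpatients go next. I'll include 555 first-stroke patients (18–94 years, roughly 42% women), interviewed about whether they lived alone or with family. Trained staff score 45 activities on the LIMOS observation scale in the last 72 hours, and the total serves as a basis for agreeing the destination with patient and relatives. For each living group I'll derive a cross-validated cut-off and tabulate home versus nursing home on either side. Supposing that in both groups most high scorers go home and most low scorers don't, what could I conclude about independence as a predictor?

My first thought is age and gender, since older patients tend to score lower and enter nursing homes more often, and older women more often live alone. Would that undermine the result? It would matter if you were estimating how much raising someone's score would change their destination. But you're describing who goes where, and a score that partly reflects age still sorts patients just as accurately as your table shows. Splitting by living situation also covers the most obvious route for gender, and cross-validation checks that the cut-offs hold beyond the patients used to choose them. Leaving age and gender out doesn't change your answer.

Since the score feeds into the discharge discussion, the relationship you're describing includes your team's use of it, so I'd word the finding in terms of your own practice.

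You could conclude that independence at discharge predicts destination at your centre in both living groups: patients above their group's cut-off mostly go home, and those below it mostly go to a nursing home.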